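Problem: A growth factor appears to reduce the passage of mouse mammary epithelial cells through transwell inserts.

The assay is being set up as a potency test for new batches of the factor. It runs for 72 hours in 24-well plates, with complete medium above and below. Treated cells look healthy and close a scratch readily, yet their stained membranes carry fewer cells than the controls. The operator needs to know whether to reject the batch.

Possible cause: Treated cells may be crossing and then dropping off. Long incubations with serum on top favor this, and staining records only the cells still attached.

Action: Rerun with matched serum, and examine the wells beneath the inserts before judging the batch.

1. Remove the inserts gently and score their undersides.
2. Spin down the lower medium and count the live cells.
3. Fix the floors in 70% ethanol, give them two gentle PBS rinses, and score about eight random fields at 100×.
4. Multiply each field mean by surface area over field area, using 1.9 cm² for the floor and 0.33 cm² for a 6.5 mm membrane. Summing unscaled counts undervalues the floor about sixfold.
5. Record the underside and lower-well totals separately, then add them.

Interpretation: A lower underside count with a steady sum suggests weaker anchoring and unchanged crossing, provided division and survival are similar. The evidence for this loss comes from a few carcinoma lines, so your cells may differ. If every lower well is nearly empty, the membrane count is adequate.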